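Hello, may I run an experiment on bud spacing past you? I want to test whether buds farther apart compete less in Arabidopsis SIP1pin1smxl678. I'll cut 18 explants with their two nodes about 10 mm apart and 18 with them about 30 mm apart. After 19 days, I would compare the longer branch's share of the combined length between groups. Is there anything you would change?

Yes, add daily measurements of both buds. In your line, the dominant bud often stops and the second then elongates, shrinking the longer branch's share. A difference between your groups could thus reflect how far the latecomer has caught up.

Give each explant a graph of top length versus bottom length, with successive days joined. Simultaneous growth follows the diagonal, while a handover starts along an axis and then angles toward it. If either group shows handovers, report the graphs together with the shares, and don't infer weaker competition from the smaller share.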